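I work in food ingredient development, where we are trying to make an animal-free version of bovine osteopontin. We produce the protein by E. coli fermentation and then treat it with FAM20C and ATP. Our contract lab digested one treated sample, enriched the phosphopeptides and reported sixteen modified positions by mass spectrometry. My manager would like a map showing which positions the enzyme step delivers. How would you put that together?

Your report describes the finished material, but it cannot show what the enzyme step contributed. Even without that step, a bacterial product may give phosphosites once enrichment concentrates trace species. This is not found everywhere, so establish it for your own lot.

Divide the lot into six portions. Give all six ATP and the usual incubation, but add FAM20C to only three. Stop the reactions, spike in a fixed quantity of β-casein, and have the lab handle them identically from digestion through database search, starting its queue with the enzyme-free portions. You need all three of those because background identifications are erratic.

For each position, obtain the detection frequency and the peak area relative to the spike in all six samples, whether or not the software identified it there. Map a position as enzyme-dependent only when treatment raises it reproducibly, well outside the variation among portions. Label doubtful rises as possible, leave flat ones unassigned, and show the untreated values alongside.

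Check coverage too, since acidic stretches can go unseen. Saying how completely each position is modified requires occupancy measurements.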